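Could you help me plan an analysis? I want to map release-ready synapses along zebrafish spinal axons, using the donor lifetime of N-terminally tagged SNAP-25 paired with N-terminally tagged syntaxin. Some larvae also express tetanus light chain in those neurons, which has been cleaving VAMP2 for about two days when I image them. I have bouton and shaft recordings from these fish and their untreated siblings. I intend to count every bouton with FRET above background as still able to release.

That count would probably label silenced boutons as functional. VAMP2 cleavage clears post-fusion cis complexes, but SNAP-25 and syntaxin stay associated in boutons, probably in binary complexes promoted by active zones.

Instead, calculate bouton minus adjacent shaft binding in the siblings, at matched acceptor levels. Expect silenced boutons to stay near that difference, perhaps a little over 10% bound, while shafts approach background. That size comes from cultured cortical neurons, so remeasure it in fish. Confirm cleavage by VAMP2 staining and shaft signal loss, and test release with a separate functional assay.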